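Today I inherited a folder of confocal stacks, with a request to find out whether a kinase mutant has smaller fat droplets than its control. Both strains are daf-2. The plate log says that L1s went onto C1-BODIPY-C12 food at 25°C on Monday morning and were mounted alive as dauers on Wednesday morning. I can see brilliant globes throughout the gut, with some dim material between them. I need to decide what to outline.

I could easily end up reporting the size of the dim leftovers if I dismissed the globes as gut granules. That habit comes from late non-dauer larvae, where granules really do outshine droplets. Monday to Wednesday is about 48 hours, which makes these day 0 daf-2 dauers. At this stage the globes should mostly be lipid droplets, so I will outline them.

I still want to establish that under our conditions, and brightness alone cannot do it. I will request daf-2; glo-4 worms, since they lack gut granules, and run them beside daf-2 with the logged schedule, dye concentration and laser settings. They must be new dauers too, because L4s would tell me only about L4s. If the globes are still there, I can treat the granule contribution as small. If they are gone, I was probably outlining granules and will redo the comparison with fixed staining.

Any size difference in the kinase mutant should also show up with fixed BODIPY. My write-up will say "predominantly droplets", since a visual comparison cannot justify a percentage.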